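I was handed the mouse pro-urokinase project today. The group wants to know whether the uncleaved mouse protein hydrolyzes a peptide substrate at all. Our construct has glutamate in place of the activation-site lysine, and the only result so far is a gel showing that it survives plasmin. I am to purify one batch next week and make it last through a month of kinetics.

Surviving plasmin does not tell me it will survive storage. Human K158E seems to be cut at the substituted residue by urokinase itself, even when refrigerated, and I could mistake such a product for an active zymogen.

I will put the batch into 10 mM benzamidine right after dialysis. Before every run, I will gel-filter one aliquot into plain buffer to lift the inhibition, then assay without delay. The human evidence is sparse, and I am extrapolating to mouse. I will therefore record a fresh baseline and repurify if later rates exceed it beyond error.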